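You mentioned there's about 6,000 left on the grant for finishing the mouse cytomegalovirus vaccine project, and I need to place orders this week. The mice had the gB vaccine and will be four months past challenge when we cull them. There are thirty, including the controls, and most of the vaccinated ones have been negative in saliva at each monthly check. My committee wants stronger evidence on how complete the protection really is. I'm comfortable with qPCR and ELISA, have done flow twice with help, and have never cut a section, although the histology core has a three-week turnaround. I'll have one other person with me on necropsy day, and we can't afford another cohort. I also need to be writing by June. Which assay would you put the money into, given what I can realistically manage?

I'd put it into qPCR for MCMV DNA in tissues. Negative saliva only shows that the mice weren't detectably shedding, and they could still carry latent virus.

- Take spleen, lung and salivary gland from all thirty. Order about 120 extractions and probe mix for 500 reactions, allowing for repeats.
- Run triplicates with around 500 ng DNA each, targeting ie1, with a standard curve, host gene, inhibition spike and uninfected tissue.
- Prelabel tubes, dissect vaccinees first, and use fresh or bleached and rinsed instruments, since carryover mimics latency. Snap-freeze spare tissue and save serum.

Use the remainder for an ELISA against a non-gB viral antigen, comparing pre-challenge and terminal sera. Seroconversion can reveal infection that PCR misses, although the inoculum alone may contribute. Whole-virus kits contain gB, so check now that you can source a suitable recombinant antigen.

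Skip histology, which won't detect sparse latent virus. T cells against non-gB peptides might reveal controlled infection, but I'd skip flow too, given your experience and thirty necropsies between two people. Explant reactivation is only worthwhile if your committee demands viable virus and someone nearby already runs it.

If the tissues are negative and the challenged controls positive, report no detectable viral DNA, with your detection limit. List PCR-negative mice that seroconverted separately, as possible controlled or cleared infections, since immune memory can outlast detectable virus. Negatives in both assays still don't prove sterilising immunity. Even zero of fifteen is compatible with a true infection rate of about 20%.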